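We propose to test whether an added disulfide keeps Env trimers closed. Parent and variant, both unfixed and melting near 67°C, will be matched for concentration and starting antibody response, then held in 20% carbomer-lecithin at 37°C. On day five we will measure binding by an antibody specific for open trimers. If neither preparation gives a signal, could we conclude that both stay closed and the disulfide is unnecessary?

Unequal loading is the usual objection to such comparisons, but your matched starting material answers it. My concern is that a single late reading assumes the protein lasts until you look. Material left in a mixture can keep decaying, and its disappearance then gets read as a biological property. In binding experiments with cell extracts, a shortened protein can degrade during hours on beads, possibly through the proteasome, and so appear to lack a region needed for binding.

Your five warm days give the same opportunity. A ruined trimer and a closed trimer can both fail to bind this antibody, so you could report stability for two preparations that no longer contain trimers.

That is a realistic outcome. Carbomer-lecithin can remove all detectable binding to thermostable, unfixed Env within three days at 37°C. The mechanism is unknown, but apex and CD4-binding-site signals fall together, and open-form binding may never appear.

Please add antibodies to both sites and sample at 0, 2, 6, 12, 24, 48 and 72 hours, with native gels. Divide each response by its own untreated starting value, since a ratio between antibodies hides shared loss. If you need day five, use saponin complexes, in which about half the binding lasts a week.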